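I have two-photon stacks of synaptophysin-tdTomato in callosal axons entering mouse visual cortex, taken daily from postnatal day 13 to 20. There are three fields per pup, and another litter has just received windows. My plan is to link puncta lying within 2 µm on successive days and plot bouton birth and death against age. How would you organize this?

I would drop the linking step. At these ages puncta split and fuse, and mobile ones may cover tens of micrometers an hour. Big ones move too, so a size cutoff cannot stop relocations from becoming false births and deaths. Since travel declines with age, your youngest pups probably suffer the most inflation.

For the finished series, recover identical volumes using vessel shadows. Reject sessions with encroaching bone or altered mean punctum brightness, then count in 3D with unchanged settings. Plot density (count/volume) for each field and report net change, 100 × (later density − earlier density)/earlier density, accounting for fields that share a pup.

For the new litter, take stacks 30 seconds apart for up to half an hour at each age. Track individuals only there, treating steps over 0.1 µm/s as motion if that exceeds stationary jitter. Report five-minute moving fractions by size class, plus splits and merges, each as 100 × events/(puncta × minutes).

Hourly travel is an extrapolation, so compare your observed displacements with that 2 µm radius.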